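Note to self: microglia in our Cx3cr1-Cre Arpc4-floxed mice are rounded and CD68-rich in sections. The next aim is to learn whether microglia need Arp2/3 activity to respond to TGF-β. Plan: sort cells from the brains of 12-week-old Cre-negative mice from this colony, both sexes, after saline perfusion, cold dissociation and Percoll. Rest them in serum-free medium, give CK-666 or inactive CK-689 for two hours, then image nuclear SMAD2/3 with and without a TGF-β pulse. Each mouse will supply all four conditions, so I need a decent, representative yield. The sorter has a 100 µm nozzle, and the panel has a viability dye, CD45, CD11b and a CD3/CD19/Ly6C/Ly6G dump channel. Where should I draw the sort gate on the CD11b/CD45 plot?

The cells you are sorting come from Cre-negative adults, so they should have working Arpc4. The rounded, CD68-rich microglia in the mutants might well have raised CD45 and drift out of a conventional gate, but that gives you no reason to widen it in these animals. At 12 weeks, I would expect a compact CD11b-positive population with low to intermediate CD45, sitting below the bright leukocytes.

Could the preparation blur that separation? Warm enzymatic digestion can activate cells and alter surface markers, but cold dissociation limits both effects. Perfusion removes most blood cells, Percoll clears much of the myelin, and your dump channel catches most remaining lymphocytes, neutrophils and Ly6C-positive monocytes.

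Border-associated macrophages will escape the dump, and some overlap with microglia in CD45. However, they are a small minority in a healthy brain, and many will fall above your upper boundary. Since each mouse supplies all four conditions, the remainder should be spread evenly across treatments and are unlikely to create a CK-666 effect in a per-cell imaging readout. I would not add markers for them.

The opposite mistake would be to take only the dimmest cells or the dense center of the cloud. That would discard ordinary microglia, costing you yield and representativeness for little gain in purity. Neither sex should need its own gating strategy, and the 100 µm nozzle is suitably gentle. Resting in culture may change TGF-β responsiveness, but a different gate would not prevent that.

I would sort live, single, dump-negative cells with the standard CD11b-positive, CD45-low-to-intermediate gate, drawn generously around the whole main cloud. Put its upper edge in the valley beneath the CD45-high cells, and leave those out. As your one check, record a short sample from each mouse before collecting, to confirm that a staining shift has not pushed part of the cloud outside the boundary. I am confident that this gate suits these donors, although the absolute yield will depend mostly on your dissociation and Percoll recovery.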